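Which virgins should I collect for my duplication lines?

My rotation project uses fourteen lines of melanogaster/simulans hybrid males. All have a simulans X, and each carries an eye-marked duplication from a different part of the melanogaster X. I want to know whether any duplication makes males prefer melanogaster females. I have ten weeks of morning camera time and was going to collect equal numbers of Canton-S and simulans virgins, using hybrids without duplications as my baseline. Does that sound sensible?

Collect simulans and F1 hybrid virgins, with only a few Canton-S. Your males may refuse pure melanogaster even when a duplication has moved their preference, probably because several cues independently put them off. F1 females have the melanogaster pheromone 7,11-heptacosadiene but are less firmly rejected. To get them, confine melanogaster virgins a few hours old with twice as many week-old simulans males.

First make sure that simulans-X hybrids sometimes court F1s while favoring simulans, and that hybrids with a complete melanogaster X rank them the opposite way. Then aim for 80 males per female type per line, scoring anyone who courts in three or more of 30 minutes.

Change your baseline too. Duplication carriers tend to court far less than duplication-free hybrids, whatever their preference. Ask whether each line courts F1s more often than it courts simulans, using Holm-corrected Fisher's exact tests, and see whether it stands apart from the other thirteen.

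Support for this design is still slim, so check candidates on pheromone-perfumed versus solvent-treated simulans females. Don't write off negative regions, as recessive alleles would stay hidden.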